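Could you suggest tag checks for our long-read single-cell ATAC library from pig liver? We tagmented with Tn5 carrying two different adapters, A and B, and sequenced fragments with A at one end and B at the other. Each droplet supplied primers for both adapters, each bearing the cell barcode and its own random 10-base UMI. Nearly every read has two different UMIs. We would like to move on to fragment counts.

Different UMIs are what your library should produce. Matching dominates when a single adapter gives each strand complementary ends, probably because an untagged end folds back and copies the strand's tag. Your fragments have A and B ends, which cannot pair that way, so the usual assumption of independent priming holds.

1. Extract both tags and orient each read from A to B, reverse-complementing the far tag.
2. Correct the cell barcodes against your whitelist and each other. They share a droplet and should agree, so set aside irreconcilable pairs as possible chimeras.
3. Store the UMIs separately. Neither contains information for correcting the other.
4. Compare the match rate with that obtained by shuffling UMIs within each cell. Uniform random 10-base tags match exactly with probability 4^(−10), about one in a million. The shuffle allows for uneven base composition. Inspect any clear excess for extraction errors or artifacts.
5. Align the inserts, collapse duplicates by cell barcode and insertion coordinates, and build your count matrix as usual.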